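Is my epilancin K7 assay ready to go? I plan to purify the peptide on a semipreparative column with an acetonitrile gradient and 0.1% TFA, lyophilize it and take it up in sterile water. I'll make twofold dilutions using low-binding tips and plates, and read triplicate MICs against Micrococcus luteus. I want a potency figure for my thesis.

Best answer. People will warn you about peptide sticking to plastic, but your low-binding supplies already address that. Look instead at what accompanies a molecule with many positive charges off the column. It dries down with whichever anion the solvent offers, and different salts of one compound need not perform alike.

Yours will be a trifluoroacetate. With the close relative epilancin 15X, that counterion causes a marked loss of apparent potency at levels harmless to the cells. The reason is unknown, so for K7 this is a suspicion, but your thesis could well undersell the peptide.

I'd exchange it by default before measuring MICs. Dissolve the powder in 2 mM HCl, snap-freeze it and lyophilize overnight, and do that at least three times. Then add your sterile water and determine the concentration. Hold back a little untreated powder and run both forms together at equal molarity, in replicate, counting only a reproducible gap of more than one dilution as evidence that K7 is affected.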